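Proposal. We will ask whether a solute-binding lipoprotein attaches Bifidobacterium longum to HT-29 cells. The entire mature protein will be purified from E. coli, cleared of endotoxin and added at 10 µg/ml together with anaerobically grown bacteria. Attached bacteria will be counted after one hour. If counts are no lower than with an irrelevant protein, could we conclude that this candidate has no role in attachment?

Review. Your inhibitor retains all of the mature protein, including any part that associates with its own bacterium. An inhibitor with affinity for both sides of a contact can act as glue, so the measured effect becomes the attachments it adds less those it prevents.

In your wells, the lipoprotein might occupy HT-29 sites while also anchoring extra bifidobacteria. Counts would err upward, and you could dismiss a true adhesin. In Lactobacillus, this bridging can turn the expected inhibition into a rise of tenfold or more. For Bifidobacterium it is only a suspicion, but it leaves the result you describe inconclusive.

Please settle it by measuring binding of tagged protein to intact bifidobacteria and to HT-29 cells separately, using flow cytometry with antibody-only controls. If the bacteria stay at background, keep your construct. If both bind, express the ligand-binding domain, trying an N-terminal truncation first, and verify that it binds only the host cells. Test it beside the full-length and irrelevant proteins at 0.1–10 µg/ml, going higher if needed for saturation. Even a flat result with that fragment would suggest only that other adhesins suffice on HT-29, so include a second cell line.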